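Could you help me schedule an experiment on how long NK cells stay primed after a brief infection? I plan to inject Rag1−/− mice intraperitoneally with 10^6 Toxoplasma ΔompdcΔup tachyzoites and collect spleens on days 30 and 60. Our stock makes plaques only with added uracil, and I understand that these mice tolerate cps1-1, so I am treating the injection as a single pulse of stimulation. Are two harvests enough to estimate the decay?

A blank plaque assay shows that parasites cannot grow appreciably without uracil, but it leaves open whether traces will sustain them. Your decay estimate depends on that distinction. ΔompdcΔup begins dividing near 1 µM uracil, while cps1-1 needs about 32 µM. At your dose in Rag1−/− mice, expect roughly tenfold expansion by day 12 and death in two to three weeks. The stimulus would be rising, and you would reach neither harvest.

Settle the strain before the schedule.

1. Filter freshly released tachyzoites of both strains and wash them twice.
2. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate cultures zero uracil or twofold steps from 0.25 to 512 µM.
4. After 32 hours, count parasites in 50 random vacuoles per culture. Perform the experiment three times independently.
5. Plot mean parasites per vacuole, marking the first rise above the zero control and the plateau. Onset at low micromolar levels, or well below cps1-1, makes a stock unsuitable for a single pulse.
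6. Pilot the more stringent strain at your intended dose in Rag1−/− and wild-type mice, with humane endpoints. Four weeks is the minimum, and your design calls for covering day 60.
7. Count free parasites and infected cells through day 12. Calculate net doublings as log2(recovered/inoculated), and reculture with and without uracil to separate reversion from rescue.
8. Measure serum IFN-γ, IL-12 and IL-10, since inflammation can be dangerous even at low burden.

Host uracil is the likely cause of the expansion, although that is unproven, and no culture threshold guarantees safety. Once your pilot shows when parasite numbers fall, place a baseline harvest there and several more afterward. Two points alone cannot show the shape of the decay.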